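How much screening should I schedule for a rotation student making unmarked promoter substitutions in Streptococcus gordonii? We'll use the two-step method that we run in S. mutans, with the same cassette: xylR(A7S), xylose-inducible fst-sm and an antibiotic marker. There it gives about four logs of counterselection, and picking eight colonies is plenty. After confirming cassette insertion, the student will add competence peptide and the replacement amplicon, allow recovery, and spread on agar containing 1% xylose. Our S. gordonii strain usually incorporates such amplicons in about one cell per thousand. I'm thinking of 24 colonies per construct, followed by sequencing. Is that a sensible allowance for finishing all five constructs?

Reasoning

The useful fraction of colonies depends on replacement frequency relative to escape from killing. With replacement at one in a thousand and escape at one in ten thousand, about nine colonies in ten would be correct, and 24 would be generous. Competence is already measured in this strain, and sequencing will catch incorrect substitutions. The borrowed number is the four logs of killing.

That figure belongs to the cassette in S. mutans. Induction depends on the host admitting enough xylose, and killing depends on its sensitivity to the toxin. The A7S repressor variant cannot guarantee either in another species. Moreover, fst-sm comes from a toxin and antitoxin module of S. mutans, so that host is not necessarily a neutral reference. If uninduced expression is less well tolerated in S. gordonii, growth after the first step could enrich cells with a disabled toxin. These would retain antibiotic resistance and pass an insertion PCR.

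The margin is modest. Three logs of killing would leave about half the colonies correct, which is still comfortable. Two logs would leave about 9%, giving 24 picks a 90% chance for one construct but only about a 60% chance for all five. With one log, only about 1% would be correct. Weaker counterselection is a credible risk here, although its size cannot be predicted confidently.

The allowance of 24 should therefore not be fixed yet. First take the S. gordonii cassette strains through a mock transformation without DNA, and count colonies with and without 1% xylose. Provisionally schedule about 96 colonies per construct, patched for loss of antibiotic resistance so that only sensitive clones go to sequencing. If survival is one in a thousand or less, 24 will be ample. Near one in a hundred, keep 96, and if it is much higher, improve the counterselection before the student begins.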